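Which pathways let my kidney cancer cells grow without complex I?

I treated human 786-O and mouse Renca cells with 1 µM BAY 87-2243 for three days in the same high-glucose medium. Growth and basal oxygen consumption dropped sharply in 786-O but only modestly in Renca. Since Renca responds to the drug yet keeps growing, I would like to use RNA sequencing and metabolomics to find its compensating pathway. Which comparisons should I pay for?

Hold the order until you know that Renca's complex I is actually off. Mouse cells can require on the order of twenty times more of this compound, and a modest growth effect is compatible with mostly intact respiration. Your profiles could simply compare strong inhibition with weak inhibition. That sensitivity gap is documented in too few lines to assume, so measure it.

1. Run an oxygen consumption dose series in both lines, spanning 1 µM in 786-O and going to at least 20 µM in Renca. After the basal readings, the additions are drug, oligomycin, FCCP (titrated in advance for each line), and rotenone plus antimycin A.

2. Correct every FCCP rate by subtracting its rotenone/antimycin rate. Divide the corrected drug rate by the corrected vehicle rate. Give each line the lowest dose that drives this ratio to about zero, even if the two doses differ greatly. Basal readings alone can hide remaining capacity.

3. Verify solubility and match the solvent across samples. You need 20 mM stock to reach 20 µM at 0.1% DMSO.

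4. Obtain isogenic complex I knockouts, such as NDUFS3 knockouts, and treat them beside their parents for 72 hours with pyruvate and uridine. Growth inhibition for each is 100 × (1 − treated fold growth / vehicle fold growth). If a knockout is inhibited, off-target effects could contaminate your profiles, so try separately titrated EVP 4593. If it is spared, a large dose is no reason to worry in itself.

5. Confirm after permeabilization that pyruvate and malate no longer support ATP production while succinate still does. Also look at caspases, since strong activation is suspicious in supplemented high-glucose medium, although it can be on-target when nutrients are restricted.

Then repeat the growth comparison. If Renca's advantage disappears, underdosing explains it. If it persists, profile drug against vehicle within each line at its validated dose and compare those responses.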